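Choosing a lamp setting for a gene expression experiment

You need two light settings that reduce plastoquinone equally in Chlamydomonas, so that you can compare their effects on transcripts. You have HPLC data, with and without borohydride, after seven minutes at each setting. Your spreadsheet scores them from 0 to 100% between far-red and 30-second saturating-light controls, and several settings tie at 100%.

Pairing the tied settings could mistake a redox difference for a separate lighting effect, because the spreadsheet may be clipping. Minutes of moderate light can reduce roughly two-thirds of all plastoquinone, probably by exchange with stores, while the short control reaches roughly half, even when DBMIB confirms it.

Match settings on F, the untreated plastoquinol peak divided by the borohydride-treated peak, at equal exposure times. Report F and both controls first. Remove any cap from 100 × (F − F_ox)/(F_red − F_ox), and read it only as an index that can pass 100%.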